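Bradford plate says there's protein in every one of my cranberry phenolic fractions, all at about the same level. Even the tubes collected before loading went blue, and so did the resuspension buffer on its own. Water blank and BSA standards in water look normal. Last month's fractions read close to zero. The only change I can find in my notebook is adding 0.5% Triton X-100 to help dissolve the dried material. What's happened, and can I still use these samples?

The Triton is almost certainly responsible, and your samples should still be usable. At 0.5%, it is well above what a standard Bradford assay tolerates and turns the dye blue without any protein. Every tube received the same amount, which explains the uniform signal, including in the buffer and the tubes collected before loading. To confirm it in ten minutes, read your buffer with and without Triton. Only the one with detergent should turn blue. If both do, remake the buffer from fresh stocks.

For a protein measurement, the easiest fix is a detergent-compatible Bradford reagent, with BSA standards made in your resuspension buffer. With your current reagent, dilute aliquots about twentyfold, to 0.025% Triton, and match that in the standards and blank. This costs sensitivity, so a zero will only rule out fairly high protein levels. Spike one fraction with BSA to check recovery, since cranberry proanthocyanidins bind protein. Simply subtracting the blue blank from the existing plate is unreliable because detergent also changes the response to protein.

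If you need to detect traces, precipitate an aliquot with four volumes of acetone at −20 °C for at least an hour, spin at about 15,000 g for 10 minutes, wash the pellet and redissolve it without detergent. Carry a BSA control through too. Avoid switching to BCA or Lowry, as phenolics respond strongly in both.

Whether you can use the fractions downstream depends on the assay. Triton lyses cells, suppresses ionisation in LC-MS, absorbs near 280 nm and can alter enzyme inhibition. Enzyme assays may be fine with matched detergent controls, but for cells or MS, use retained Triton-free material or fractionate again, because neither drying nor a simple C18 cleanup will reliably remove it. Next time, dissolve the dried material in a little DMSO or 50% methanol before adding buffer.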